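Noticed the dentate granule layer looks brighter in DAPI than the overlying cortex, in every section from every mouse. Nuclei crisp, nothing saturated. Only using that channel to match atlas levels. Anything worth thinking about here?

No, that's how it should look. Dentate granule cells have very little cytoplasm and are among the most tightly packed neurons in the brain, so there is much more DNA per unit area than in cortex, where nuclei are separated by neuropil.

It makes a handy landmark, too, since the shape of the granule layer changes distinctively from front to back. Set your display contrast so the dimmer structures are visible, and carry on matching levels.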